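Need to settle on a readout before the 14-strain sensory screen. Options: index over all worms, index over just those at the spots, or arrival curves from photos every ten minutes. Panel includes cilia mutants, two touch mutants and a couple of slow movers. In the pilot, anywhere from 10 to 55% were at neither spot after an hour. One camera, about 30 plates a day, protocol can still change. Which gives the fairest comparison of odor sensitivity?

I would use arrival curves, with the odor versus control split at the plateau as the main score. With 10 to 55% at neither spot, a one-hour index over all worms confounds smell with speed. Counting only arrivals helps, but can flatter a strain in which few worms respond.

1. Plate 100 to 150 adults and wait 15 minutes before adding odor. Washed mec-4 worms clump and can miss the fresh gradient, which no readout corrects. Check whether your touch mutants do too, and give every strain the wait the slowest needs.
2. Five minutes after the odor, put 1 µl of 1 M azide at each spot so arrivals accumulate.
3. Run three batches of ten plates, starting a minute apart and rotating them under the camera. Allow just over two hours, checking first that your slowest strain levels off.
4. Test three tenfold dilutions plus solvent alone, since a shifted dose response is your best evidence of altered sensitivity. Three replicates will take six or seven days, with N2 included daily.
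5. Standardize washing and the delay before loading, because handling can arouse wild type and touch mutants differently.
6. Report the fraction arriving and time to half plateau alongside preference.

Slow arrival with normal preference suggests a movement problem, whereas an even split suggests a sensory one. Repeat plates with fewer than about 30 arrivals.

If imaging proves too laborious, photograph at 60 minutes and at the end, and report the spots-only index together with the fraction arriving.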